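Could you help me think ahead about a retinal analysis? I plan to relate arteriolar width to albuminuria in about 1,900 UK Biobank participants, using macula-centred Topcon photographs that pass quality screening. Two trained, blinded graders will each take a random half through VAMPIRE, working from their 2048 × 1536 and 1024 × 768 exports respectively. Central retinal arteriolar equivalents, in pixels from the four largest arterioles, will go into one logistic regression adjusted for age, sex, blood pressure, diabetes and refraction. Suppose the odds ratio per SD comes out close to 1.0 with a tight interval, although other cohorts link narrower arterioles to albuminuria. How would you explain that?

At face value, an odds ratio near 1.0 with a tight interval says that arteriolar width has little relation to albuminuria after adjustment. That is conceivable in a fairly healthy cohort, especially once blood pressure is accounted for.

You might wonder whether disagreement between graders has blurred a real association. Trained graders using the same semi-automated software should differ by perhaps a few percent, which would weaken an association modestly but hardly erase it. Their images differ far more. A vessel spanning 16 pixels in a 2048 × 1536 export spans 8 at 1024 × 768, so half your participants will appear to have arterioles twice as wide as the rest.

As a rough illustration, suppose the arteriolar equivalents average 30 and 15 pixels, with real variation of 10% in each half. The pooled SD is then nearly 8 pixels, and about 90% of the variance reflects export size. Because allocation was random, that variance is unrelated to albuminuria, and none of your covariates removes it. The log odds ratio per SD shrinks to about 30% of its proper value, turning a true 1.25 per SD of narrowing into about 1.07. The interval would be no wider, since its width depends mainly on the number of cases.

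I would therefore suspect the mixed pixel scales first, and would not read this null as contradicting other cohorts. Export every photograph at 2048 × 1536 before grading, and have both graders measure a shared subset to check agreement. If grading is already done, standardise widths within each half and refit with a term for grader. Doubling the smaller values fixes most of the problem, although coarse pixels can still bias the widths of thin vessels. Only a null that survives this correction would deserve a biological explanation.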